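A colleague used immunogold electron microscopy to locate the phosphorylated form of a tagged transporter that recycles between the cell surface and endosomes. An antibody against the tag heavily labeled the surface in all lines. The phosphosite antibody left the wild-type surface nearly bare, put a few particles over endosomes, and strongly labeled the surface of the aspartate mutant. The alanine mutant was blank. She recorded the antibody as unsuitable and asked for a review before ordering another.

Keep the antibody for now. Phosphorylated transporter may be a fleeting endosomal pool, leaving the plentiful surface protein unlabeled. Aspartate can supply a phosphatase-proof epitope, which would explain the mutant's gold. Confirm that recognition on a blot alongside phosphorylated, dephosphorylated and alanine proteins. Then block recycling in wild-type and alanine cells, and count surface and endosomal particles separately, relative to tag labeling. Endosomal phosphosite labeling that rises only in wild type supports the antibody, although the block could itself induce phosphorylation. A bare surface alone does not condemn it.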